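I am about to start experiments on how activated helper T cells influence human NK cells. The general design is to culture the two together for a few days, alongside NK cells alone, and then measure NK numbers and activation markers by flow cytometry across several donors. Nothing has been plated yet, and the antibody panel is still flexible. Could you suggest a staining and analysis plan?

The most useful step comes before plating: label the NK cells with CFSE in every condition. Contact with activated CD4 T cells can leave a minority, sometimes over a third, carrying surface CD3, and dim CD4 may appear too. A standard CD3-negative gate would undercount them and probably remove the very cells that were helped.

Include T-only wells. Harvest with EDTA and pipetting, and add viability, CD56, CD16, NKp46, CD3 and CD4 to your activation panel. Take tight live singlets, then dye-positive cells, allowing for dimming as they divide, and confirm their NK markers.

Inspect CD3 and CD4 only at the end. Let the T cells in each mixed well define what is too bright, and keep the negative and dim cells. A fluorescence-minus-one cutoff would remove real NK cells.

Measure numbers and activation within this population throughout, and report 1 − (strict count/inclusive count) per donor. The evidence comes from a narrow range of culture conditions, so check whether your labelled cells shift. If they do not, ordinary gating will serve.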